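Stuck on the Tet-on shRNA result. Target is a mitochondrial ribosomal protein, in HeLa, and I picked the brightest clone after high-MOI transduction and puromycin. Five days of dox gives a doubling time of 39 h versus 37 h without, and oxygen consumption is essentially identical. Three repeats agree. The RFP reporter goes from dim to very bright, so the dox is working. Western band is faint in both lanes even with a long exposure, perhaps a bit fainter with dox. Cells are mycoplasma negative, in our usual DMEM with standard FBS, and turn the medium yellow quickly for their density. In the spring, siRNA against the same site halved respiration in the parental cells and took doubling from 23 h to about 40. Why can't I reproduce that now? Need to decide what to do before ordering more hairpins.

Your clone is most likely already knocked down without dox. Its uninduced doubling time of 37 h is close to the 40 h you got with siRNA, against 23 h for parental cells. The faint band in both lanes, dim RFP before induction and rapid yellowing, which suggests heavy glycolysis, all fit. Don't order more hairpins yet.

There are three causes to consider, and the first two can act together:

- The construct is leaking at high copy number. High MOI followed by picking the brightest clone selects for this. Transduce again at an MOI of 0.3 or less, and keep a pool or several clones that are dark without dox.
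- Your serum contains tetracyclines, as standard FBS sometimes does. Switch to a tetracycline-free tested lot.
- Less likely, the clone has its own mitochondrial defect from an insertion or mtDNA loss. A fresh pool fixes this too.

The quickest check is to run parental cells beside the clone, with and without dox, for a Western blot, target qPCR and oxygen consumption per cell. Blot for MT-CO1 or MT-CO2 as well, to read out mitochondrial translation. Low target mRNA and respiration in the uninduced clone would support leak, while normal mRNA with poor respiration would point to a clonal defect.

Meanwhile, grow the clone in tetracycline-free serum for one to two weeks. If RFP fades and growth recovers, serum was the main problem. I would start the new transduction in that serum now regardless, since this clone may have adapted to chronic depletion. Supplement with 1 mM pyruvate and 50 µg/mL uridine so that you don't select against poorly respiring cells.

Dox itself inhibits mitochondrial translation, so titrate from about 10 to 200 ng/mL, use the lowest effective dose, and include a dox-treated nontargeting hairpin. If low-copy cells still leak, move the same hairpin to a tighter vector, or use siRNA for short experiments.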